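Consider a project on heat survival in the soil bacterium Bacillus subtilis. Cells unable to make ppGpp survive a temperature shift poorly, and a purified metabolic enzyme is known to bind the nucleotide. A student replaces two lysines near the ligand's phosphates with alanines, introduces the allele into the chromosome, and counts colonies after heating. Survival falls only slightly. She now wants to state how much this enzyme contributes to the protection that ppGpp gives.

A binding-site mutant's phenotype reflects both the importance of the site and how completely the mutation disables it. Removing phosphate contacts can leave the base held in its pocket, so a small survival defect cannot yet be read as a small contribution.

Site 1 of E. coli RNA polymerase illustrates the risk. Its traditional allele spares most guanine contacts and causes mild DNA damage sensitivity, whereas the pocket allele β′ K615A I619A D622A Q623A behaves almost like a loss of ppGpp.

The student should classify base, sugar and phosphate contacts in the best structure of her enzyme's working state. She should then remove base recognition and packing together with one backbone contact. Outside Site 1 this design is a hypothesis, so binding must be measured. She can titrate each purified variant against trace radiolabeled ppGpp, spot onto nitrocellulose, and fit fraction bound = Bmax × C/(Kd + C), where C is protein concentration.

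A variant that stays active but loses binding can then be compared with wild-type and ppGpp-null cells across heat exposures. It should add no sensitivity in the null background.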